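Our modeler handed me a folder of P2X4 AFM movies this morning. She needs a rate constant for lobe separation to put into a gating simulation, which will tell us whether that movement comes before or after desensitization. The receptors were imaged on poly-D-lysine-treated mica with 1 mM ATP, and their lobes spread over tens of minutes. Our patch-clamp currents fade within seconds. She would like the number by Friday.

If I fit these movies, her model will put separation long after desensitization, and that order could come entirely from the mounting. Polylysine keeps P2X4 still but appears to blunt its response. Loosely adsorbed receptors can change shape in seconds, so my rate might be wrong by a hundredfold or more.

I need fresh movies before I give her anything. I'll incubate bare, newly cleaved mica under 1 M KCl, 10 mM Tris-HCl, pH 8.0, for 30 minutes. Then I'll rinse into 25 mM Tris-HCl, pH 7.4, 137 mM NaCl and 2.7 mM KCl, leaving out calcium because it suppresses the wider separation. After adsorbing receptors, I'll photolyze 200 µM caged ATP while scanning at two frames per second, and calibrate the amount released.

The particles will roam. I'll relocate them in every frame and fit lobe spacing from aligned averages of about ten per time point.

The surface explanation isn't proven, so I'll repeat this on polylysine with the same pH and ATP delivery, and include UV-only and washout controls. Her model will also need currents recorded under matching conditions.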